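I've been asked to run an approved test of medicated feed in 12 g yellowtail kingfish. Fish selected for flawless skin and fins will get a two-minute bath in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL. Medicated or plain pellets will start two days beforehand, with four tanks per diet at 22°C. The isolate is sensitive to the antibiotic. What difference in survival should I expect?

The familiar worry is that sick fish won't eat their medicine, but ours will start it while healthy.

What bothers me more is that we depend on something passing quickly through an undamaged outer layer. Where such a layer holds an agent back, whatever lies beneath looks unaffected, however sensitive it is. I remember that RNA probes can miss an active gene in the dense jaw of a whole mouse embryo, possibly through poor penetration. Extra probe doesn't reveal it, but slicing the tissue does.

Our probe is the bacterium, and skin and mucus are probably what stops it. I expect high survival on both diets, with a small, noisy difference, and we could discard a useful treatment because it had so little disease to treat.

Brief baths produce few and erratic deaths in intact kingfish even at 10⁷ CFU/mL, so I won't spend fish adjusting concentration alone. A small wound makes mortality dose-dependent, though the evidence is thin enough to need a pilot. I'll request an amendment for one 1–2 mm scalpel cut on the tail, under anesthesia, immediately before immersion. Marked groups could ordinarily share tanks, because uninjured fish rarely pick up this infection from one another, but different feeds oblige me to keep them apart. Three weeks ahead, I'll try 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on about twenty cut fish each, alongside intact ones, and choose the concentration giving 60–80% mortality.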